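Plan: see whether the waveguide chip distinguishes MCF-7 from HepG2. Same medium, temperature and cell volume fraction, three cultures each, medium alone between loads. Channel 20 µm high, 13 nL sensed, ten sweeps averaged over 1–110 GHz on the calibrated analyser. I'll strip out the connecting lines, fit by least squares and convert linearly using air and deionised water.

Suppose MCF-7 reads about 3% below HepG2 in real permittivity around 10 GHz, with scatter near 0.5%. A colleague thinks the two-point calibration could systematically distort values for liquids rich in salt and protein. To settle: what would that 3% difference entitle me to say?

Air and water do not reproduce a conductive, protein-rich liquid, so absolute permittivities could be biased. However, both suspensions share the medium, chip and conversion, and lie close together on the calibration. A common gain error cancels in their ratio, while an offset or gentle curvature slightly rescales the gap. Even an offset of 10% of the reading would only turn 3% into roughly 2.7–3.3%. Creating the gap would require an error specific to one line. At 10 GHz, electrode polarisation is negligible and water relaxation dominates, so small conductivity differences are unlikely to supply one.

Cell placement need not cancel as neatly. Cells approach the channel height and the field is uneven, so size and settling can affect the signal at equal volume fraction. Random loading variation is already included in the scatter, but a consistent size effect could contribute to the contrast, limiting its interpretation.

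With 0.5% scatter between cultures, the gap is about six standard deviations. It supports saying that the chip distinguishes these MCF-7 and HepG2 suspensions under matched conditions, with MCF-7 about 3% lower in effective real permittivity near 10 GHz. It does not establish absolute accuracy or a 3% difference in the cells' intrinsic permittivity.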